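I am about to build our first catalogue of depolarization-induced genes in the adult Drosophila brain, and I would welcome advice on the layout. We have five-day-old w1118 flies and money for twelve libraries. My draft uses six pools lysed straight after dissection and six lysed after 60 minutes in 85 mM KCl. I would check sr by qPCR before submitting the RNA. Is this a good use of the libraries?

The change that matters most is to leave the brains in KCl for 90 minutes. Sixty is appropriate when neurons are fired with light or heat, but potassium takes longer to raise the transcripts you want. Your draft would probably yield a small catalogue made up mainly of heat-shock and other stress genes.

Divide the libraries into four groups of three:

1. Lyse the first group directly after dissection.
2. Hold the second in normal saline for 90 minutes.
3. Keep the third in 85 mM KCl for the full 90 minutes, with NaCl reduced to compensate, and lyse without delay.
4. Reserve the last three libraries to give each condition a fourth replicate.

Call induced genes against the incubated saline group, and use the fresh brains to see what incubation itself does.

Screen the RNA with hr38, since sr responds less and shifts only about half a cycle at an hour. Little evidence exists on where the response peaks, so a qPCR pilot at 60, 90 and 120 minutes is worthwhile. Finally, retest important hits with another stimulus, because the gene lists differ greatly between methods.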